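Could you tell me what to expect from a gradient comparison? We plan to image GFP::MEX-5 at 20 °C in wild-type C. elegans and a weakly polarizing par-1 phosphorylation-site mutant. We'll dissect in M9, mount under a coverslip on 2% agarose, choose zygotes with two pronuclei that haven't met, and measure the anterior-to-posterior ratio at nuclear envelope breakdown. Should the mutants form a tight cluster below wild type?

Your handling overlaps with the process you want to measure, and one group performs that process poorly. A disturbance that a healthy system absorbs can unsettle a weakened one, perhaps because it has no backup. Treating both groups alike then fails to cancel the artifact.

Here the disturbance is the coverslip, which compresses embryos even on a soft pad. Pronuclei become visible while polarity is still being established, so your rule admits zygotes squeezed during that period. Wild type should generally cope, but the mutant ratios may scatter, and you could mistake that for variable penetrance. The evidence is a practical observation from one allele, and I can't tell you the size or direction of any shift.

Let the embryos polarize in the uterus, and accept only those already at pronuclear migration or later when compression begins. Have the pad and microscope ready, dissect, and note when the coverslip lands. Stage at once in transmitted light, before viewing fluorescence. The maternal pronucleus must be moving toward the paternal one, or the zygote must be older but not past envelope breakdown. Reject younger and doubtful embryos in both strains, and never let them mature on the slide. Afterward, plot ratio against stage at mounting. If the earliest accepted mutants are shifted or more scattered, move the cutoff later for both strains and confirm with new embryos.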